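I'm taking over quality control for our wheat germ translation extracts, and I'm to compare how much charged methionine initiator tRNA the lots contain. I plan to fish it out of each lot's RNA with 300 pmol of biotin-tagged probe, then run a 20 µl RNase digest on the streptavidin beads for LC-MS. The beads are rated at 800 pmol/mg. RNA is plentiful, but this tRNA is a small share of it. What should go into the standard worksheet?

My probe needs 300/800 = 0.375 mg of beads, so I'll pencil in 0.4 mg. A scarce target makes me want to use more, but that mass is already rated for every probe molecule. With E. coli phenylalanine tRNA on one magnetic bead product, doubling a sufficient mass leaves only about 40% of the signal in a digest this size. I don't know whether that carries over to wheat tRNA and our beads.

To find out, I'll take RNA from a single lot and run replicate captures at 0.4 and 0.8 mg. I'll note each supernatant volume and spike a fixed aliquot with internal standard. My score will be the combined 2′ and 3′ peak area over the standard's area, scaled by total volume over aliquot volume.

If I need bigger peaks, I'll spend some of that plentiful RNA and confirm that it helps. The worksheet will specify the higher-scoring bead mass and a single RNA input for all lots, so that a good lot doesn't risk failing because somebody topped up its beads.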